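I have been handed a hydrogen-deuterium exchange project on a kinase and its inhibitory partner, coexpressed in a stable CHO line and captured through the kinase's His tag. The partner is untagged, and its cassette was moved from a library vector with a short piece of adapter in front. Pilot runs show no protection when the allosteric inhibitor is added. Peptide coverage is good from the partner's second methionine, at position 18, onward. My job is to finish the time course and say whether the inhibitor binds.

Before booking instrument time, I need to know whether residues 1–17 are in the tube. Coverage gaps are common, but this one ends at a possible start site. The adapter may have diverted initiation there, leaving mostly a shortened partner that still binds the kinase. More time points would only characterize that wrong protein more carefully.

I will remake the cassette without the adapter, placing a Kozak element directly before the native start, with residue two unchanged and no tag. A second construct will begin at methionine 18 on purpose. I will sequence each from promoter to downstream junction.

Seventeen residues at 0.11 kDa each come to roughly 1.9 kDa, so I need a gel that resolves that gap, with old, rebuilt and shortened complexes in adjacent lanes. I want a single band above the shortened one, and I will check intact masses if it is unclear. Next come specific activities and inhibitor titrations, including kinase alone.

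The adapter is only a suspect, since many are harmless. I will report no binding only from verified full-length material.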